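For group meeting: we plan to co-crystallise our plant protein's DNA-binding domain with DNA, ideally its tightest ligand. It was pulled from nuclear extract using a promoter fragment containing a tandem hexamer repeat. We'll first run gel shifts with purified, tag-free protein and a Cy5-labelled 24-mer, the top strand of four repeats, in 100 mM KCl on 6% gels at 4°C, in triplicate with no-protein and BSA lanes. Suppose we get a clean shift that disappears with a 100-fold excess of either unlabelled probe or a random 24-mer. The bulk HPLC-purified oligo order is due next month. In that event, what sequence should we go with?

The easy choice would be to order the repeat, since it pulled the protein down and gives a shift. But if a random 24-mer competes too, we have shown binding without showing a preference. A 100-fold excess is also a blunt test, because even a considerably weaker ligand can erase a band at that dose. We couldn't conclude that all sequences bind equally well, either.

Could the random competitor simply contain our site? If it is a degenerate pool, a given hexamer occurs in about 19 of every 4,096 molecules, so the excess supplies roughly half a site per probe, against the probe's four. That shouldn't abolish the shift. A tag artefact is excluded by our construct, and 100 mM KCl is a reasonable salt concentration, so neither offers much of an explanation.

The bigger issue is what our probe is. We are labelling the top strand alone, whereas the promoter fragment was presumably double-stranded. Unless the repeat pairs with itself, we are offering flexible single-stranded DNA with none of the grooves that a duplex reader recognises. A basic domain could stick to that and to any random oligo while binding its real site far more tightly. Alternatively, we could have a true single-strand binder that caught frayed ends in the pull-down, possibly preferring the bottom strand. A G-rich repeat might even fold into a quadruplex in potassium. This gel would not distinguish those cases, and they call for different crystallisation oligos.

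So we shouldn't commit the bulk order to the top strand on that result. We'll buy small desalted lots now and run one competition titration against the existing probe, comparing the annealed repeat duplex, each strand alone, and scrambled single- and double-stranded versions. That fits within the month, and we'll order whichever competes at the lowest concentration, trimmed to the shortest length that retains binding. The duplex is our tentative favourite, but we are confident only that the planned shift cannot pick the winner.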